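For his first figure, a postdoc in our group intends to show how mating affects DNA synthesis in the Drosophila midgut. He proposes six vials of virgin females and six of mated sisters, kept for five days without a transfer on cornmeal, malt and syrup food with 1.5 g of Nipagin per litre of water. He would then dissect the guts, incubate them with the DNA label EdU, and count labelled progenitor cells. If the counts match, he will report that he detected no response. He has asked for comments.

He should look at the food in all twelve vials every day and note any mucous film by group. Vials of virgin Drosophila females repeatedly develop one on a facility's preserved food of this kind. Since film is likely, though not proven, to boost renewal, matching counts could reflect a raised control. His proposal would discard the evidence along with the vials.

With clean surfaces throughout, his design can stand. If there is film, he should run both groups on the current recipe and, as a test, on one with 3 g of Nipagin per litre of water. He should equalise solvent and compare film and EdU counts using vial means. Survival, egg laying and counts from film-free mated vials will help reveal effects of the preservative.

A harmless drop in both film and virgin labelling would justify switching both groups. Losing the film with no change in either group's labelling would support his original baseline. Continued film or side effects would call for trying fresh standard food every day or two and inspecting again.

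I recommend proceeding with daily inspection, and repeating on film-free food any run in which only virgins had film.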